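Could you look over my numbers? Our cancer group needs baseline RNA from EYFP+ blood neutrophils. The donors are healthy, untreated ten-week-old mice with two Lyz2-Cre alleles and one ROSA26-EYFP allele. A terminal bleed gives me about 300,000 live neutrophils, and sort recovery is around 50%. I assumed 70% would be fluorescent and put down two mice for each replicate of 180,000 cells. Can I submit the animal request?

Yes, submit it. I would question 70% if you were harvesting tumors, where even Cre homozygotes may show EYFP in only about one neutrophil in five and half the macrophages. Not every group sees that drop, so pilot any future tumor harvest.

Your donors are healthy and you are collecting blood, which is exactly where 60–80% applies. Each should supply 300,000 × 0.7 × 0.5 = 105,000 cells, so two cover a replicate. Gate neutrophils by surface markers, note the EYFP percentage on the first run, and collect as planned.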